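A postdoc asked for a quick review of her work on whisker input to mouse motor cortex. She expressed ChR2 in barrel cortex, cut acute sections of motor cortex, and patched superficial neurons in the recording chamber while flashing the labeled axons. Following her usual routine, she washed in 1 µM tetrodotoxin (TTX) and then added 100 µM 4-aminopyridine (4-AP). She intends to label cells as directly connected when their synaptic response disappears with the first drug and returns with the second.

Her interpretation is sound. The case for dropping 4-AP arises in the intact animal, where light of about 20 mW can drive direct release despite 1 mM TTX on the cortical surface. Her pathway could be studied that way, but her cells were in cut tissue in a bath. Under those conditions, 1 µM TTX blocks spikes throughout and usually eliminates evoked release as well. By blocking potassium channels, 4-AP allows the illuminated terminals to release again while relays stay silent. Loss followed by recovery is therefore the expected signature of a monosynaptic connection.

She should keep both drugs at their present concentrations and complete the ordinary checks. Current steps should fail to evoke spikes in TTX, access resistance should remain stable, and glutamate antagonists should remove the recovered response in a few cells. Histology should show no ChR2-expressing cell bodies near the recordings. She can then label the recovering cells as planned and describe the rest as lacking detectable direct input.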